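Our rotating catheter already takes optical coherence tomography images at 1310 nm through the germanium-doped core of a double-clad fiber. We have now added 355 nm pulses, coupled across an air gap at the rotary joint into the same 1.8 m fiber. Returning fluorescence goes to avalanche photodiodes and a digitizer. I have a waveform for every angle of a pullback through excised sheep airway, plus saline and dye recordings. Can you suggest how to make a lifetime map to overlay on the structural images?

Build the map from only the later pulse in each waveform. Expect an earlier one from the catheter itself, since ultraviolet makes the doped core fluoresce. With cladding illumination, this emission is concentrated at the launch end, just past your rotary joint. Airway fluorescence requires a trip to the tip and back, which takes 2nL/c for group index n, length L, and light speed c. That is about 18 ns here.

Changing emission filters will not help, because the spectra overlap. Using whole waveforms would also create false contrast. A catheter contribution of fraction f advances the centroid by about f × 18 ns, and f grows wherever the wall is distant or dim. An off-center catheter could make uniform tissue appear to have a short-lifetime patch.

1. Steer the ultraviolet into the inner cladding, away from the core, while preserving the infrared coupling.
2. Compare saline with airway recordings over a full rotation. Locate the delayed pulse that saline lacks.
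3. Place a gate in the trough before it, retaining the complete leading edge and five to seven lifetimes. Subtract the constant offset.
4. For each photodiode, measure a known dye with the same gate. Its centroid minus its lifetime gives t₀.
5. At every pixel, evaluate τ = ΣtI(t)/ΣI(t) − t₀ over the gated signal I(t). Plot this intensity-weighted mean against angle and pullback position.
6. Verify at all angles that the early pulse does not saturate the photodiodes and that gated saline is flat. Then check that an independent standard reads correctly at several distances.

Record the blank with the sheath fitted, because fluorescent sheathing or lens cement emits at nearly the same time as tissue and cannot be gated away. If you instead see the early pulse's tail in the gate, subtract the blank or build a longer catheter. Support for this approach is limited across instruments, so establish that your photodiodes resolve the trough before interpreting the map.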